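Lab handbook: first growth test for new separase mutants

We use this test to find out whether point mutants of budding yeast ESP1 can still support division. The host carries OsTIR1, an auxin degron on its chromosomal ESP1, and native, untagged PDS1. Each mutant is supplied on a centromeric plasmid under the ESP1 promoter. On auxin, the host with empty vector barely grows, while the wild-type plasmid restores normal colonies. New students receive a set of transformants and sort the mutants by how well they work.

Check which protein is being depleted before scoring. When securin (Pds1) is partly depleted, cells can be sick from unrestrained separase, and a weaker allele can then improve growth. In this host the degron is on separase itself, securin is intact, and wild-type ESP1 rescues. The cells are short of separase, so score this as ordinary complementation, with better growth meaning more function.

1. Pick three independent transformants per mutant, along with wild-type and empty-vector controls. Independent isolates keep a stray mutation from being mistaken for an allele's effect.
2. Grow them overnight at 25°C in selective medium without auxin. This maintains the plasmid without favouring cells that have escaped depletion.
3. Adjust the cultures to an OD600 of 0.5 and make five tenfold dilutions. Equal starting densities make the rows comparable.
4. Spot 3 µL of each dilution on selective plates containing either 500 µM indole-3-acetic acid or solvent alone. Put both controls on every plate, since auxin potency varies with age and light exposure.
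5. Incubate in the dark at 25°C and photograph after two and three days. The earlier picture reveals slow growers before they catch up.
6. Inspect the solvent plate first. A mutant that impairs growth while the host's separase is present needs separate follow-up.
7. Score the auxin plate. Growth like the wild-type control means that the allele supplies enough function under these conditions. Intermediate growth indicates partial function, and growth like the empty vector means failure to complement.
8. Immunoblot the mutants that complement poorly, because an unstable protein and a stable but defective one look alike on plates.

Report the three classes directly. The existing controls already establish which way the assay runs, so no further calibration is needed. Describe the outcome as function in cells, since colony growth does not measure catalytic rate.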